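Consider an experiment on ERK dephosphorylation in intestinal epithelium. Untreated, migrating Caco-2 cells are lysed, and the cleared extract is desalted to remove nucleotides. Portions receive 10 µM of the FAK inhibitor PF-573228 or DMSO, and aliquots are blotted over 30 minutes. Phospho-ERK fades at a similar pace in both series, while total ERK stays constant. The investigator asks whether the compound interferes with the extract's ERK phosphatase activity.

Compare the two decay rates directly. Divide phospho-ERK by total ERK in each aliquot and normalize to time zero. If the decay is exponential, fit ln(fraction remaining) = −kt. Calculate k with drug divided by k with DMSO for independent extracts, and report a confidence interval. A narrow interval around one indicates no appreciable interference.

A longer design is needed when the inhibitor is applied to intact cells. In Caco-2 cultures, it can drive phospho-ERK above baseline by one hour and sustain the increase at 24 hours, although FAK phosphorylation and migration decrease. Other laboratories find reductions or no change in different cells, so anyone treating cultures should check the direction at both times.

Here, however, the compound was added to an extract stripped of nucleotides. Without ATP, kinases cannot rephosphorylate ERK, and the extract cannot adjust phosphatase expression. The bands simply track removal of existing phosphate. The 30-minute series is therefore sufficient, and the ordinary reading stands: similar decay means no detectable effect on ERK dephosphorylation in this extract.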